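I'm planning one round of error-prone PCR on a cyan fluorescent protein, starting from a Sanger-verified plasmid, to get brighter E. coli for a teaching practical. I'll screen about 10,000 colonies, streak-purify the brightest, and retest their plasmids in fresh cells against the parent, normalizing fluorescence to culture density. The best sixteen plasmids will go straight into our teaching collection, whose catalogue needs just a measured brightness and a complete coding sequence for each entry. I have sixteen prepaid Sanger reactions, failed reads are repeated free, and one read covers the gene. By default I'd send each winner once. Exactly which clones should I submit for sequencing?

Sixteen entries each need a complete coding sequence, and there are sixteen reactions. Any reaction spent on a control or duplicate would leave an entry unsequenced, so it would have to address a real threat to the catalogue.

The obvious candidate is the parent, since an unrecognized change in the starting plasmid would appear as a new mutation in every winner. However, the parent is already Sanger-verified and supplies the reference. Reading both strands would add little, because one read covers the gene and failed reads are repeated free.

A mixed clone could pair one variant's brightness with another's sequence. Streak purification and retransformation make that unlikely, and a substantial remaining mixture would show as double peaks in the ordinary chromatogram.

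Some winners might be brighter because of better translation, faster maturation or higher plasmid copy number, and some might even encode the parental protein. That would matter for a claim that particular substitutions improve the fluorophore. Here the aim is brighter bacteria, and retesting in fresh cells against the parent, normalized to density, measures that property while removing host mutations and colony size as explanations. Choosing the top performers may flatter their values slightly, but the independent retest removes the luck of the original screen, and reallocating sequencing reactions would not improve those values anyway.

Finally, two winners could have the same sequence. That cannot be known before reading them, and both entries would still be accurate, since the catalogue does not require every variant to be unique.

None of these possibilities poses an appreciable risk of a wrong or incomplete entry. The clones to submit are the sixteen best from the retest, once each, as planned.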